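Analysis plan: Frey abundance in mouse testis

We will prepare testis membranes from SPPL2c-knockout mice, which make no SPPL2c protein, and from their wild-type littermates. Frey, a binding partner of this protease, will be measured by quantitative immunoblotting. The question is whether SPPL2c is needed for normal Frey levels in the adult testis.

The choice of controls follows from the claim. Extra care is needed when an effect is attributed to cleavage on the strength of aspartate mutants. Those mutations also weaken SPPL2c binding to Frey, and they eliminate a rise in coexpressed Frey that an inactive PAL-motif mutant preserves. A claim about cleavage would therefore call for an inactive mutant with both aspartates present.

Our question concerns the need for SPPL2c as a whole protein. The knockout tests that directly, and the answer does not depend on separating binding from catalysis. No point mutants are required.

Samples of both genotypes will be run together, blinded, within the linear range of detection. We will confirm the absence of SPPL2c in knockouts, normalize Frey to total protein, and average technical repeats so that each animal contributes one value. Log-transformed values will be compared between genotypes, accounting for litter, and reported as a fold change with a confidence interval.

If Frey is clearly reduced in the knockouts, we will conclude that SPPL2c is needed for normal Frey levels.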